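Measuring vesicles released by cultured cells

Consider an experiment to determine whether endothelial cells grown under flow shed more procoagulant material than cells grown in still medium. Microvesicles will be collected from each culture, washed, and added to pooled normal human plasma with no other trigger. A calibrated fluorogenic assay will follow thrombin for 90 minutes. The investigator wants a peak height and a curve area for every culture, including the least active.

Simply adding vesicles to plasma can fail with weak preparations. Vesicles washed from healthy human plasma mostly give unfinished curves, even without corn trypsin inhibitor (CTI), because tissue factor pathway inhibitor (TFPI) in the pool damps them. Areas are lost, peaks are overestimated, and excluding such samples biases comparisons.

For plasma vesicles, the remedy is to block TFPI and omit CTI together. Phospholipid is also omitted, since it obscures group differences. Performance with culture-derived vesicles is not established, so try the procedure in a pilot.

Prepare CTI-free plasma in tubes that cause little contact activation. Treat it with inhibitory anti-human TFPI antibody, for example one against the C-terminus at 100 µg/mL for 15 minutes at 37°C. Combine 70 µL with 10 µL washed vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. After 10 minutes at 37°C, add calcium and fluorogenic substrate and record. Calibrator wells receive identically treated plasma.

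Test the weakest preparation alongside treated plasma without vesicles. Adopt the procedure if the former completes its curve and the latter remains flat.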